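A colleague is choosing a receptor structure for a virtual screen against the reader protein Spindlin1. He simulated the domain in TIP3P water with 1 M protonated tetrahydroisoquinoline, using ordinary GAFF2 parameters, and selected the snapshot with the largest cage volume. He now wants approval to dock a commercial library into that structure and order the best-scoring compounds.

The probe is aromatic and concentrated, and nobody has checked its mixing. Its charge may not prevent stacking, so wider cage states could have been missed, biasing the purchase list. Before docking, look for persistent clusters and a pronounced ring-centre g(r) peak at 3.5–6 Å. If they appear, repeat the simulation with uncharged ring-centre dummies that interact only with each other, through Lennard-Jones parameters Rmin = 12 Å and ε = 0.0001 kcal/mol. Those values are provisional for this probe, so verify even dispersal before selecting the receptor again.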